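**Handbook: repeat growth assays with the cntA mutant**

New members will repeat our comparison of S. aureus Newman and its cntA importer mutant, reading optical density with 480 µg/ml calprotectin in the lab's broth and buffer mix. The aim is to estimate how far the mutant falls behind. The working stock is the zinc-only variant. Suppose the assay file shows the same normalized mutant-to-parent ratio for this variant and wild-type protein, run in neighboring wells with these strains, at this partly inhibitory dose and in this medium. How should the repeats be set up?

Use the zinc-only working stock and run the assay as usual. Substitution misleads when a variant changes how mutant and parent compare, as happens with Newman adcA, which shows a defect with zinc-only protein and none detectable with wild-type. Here the file shows direct agreement for the very comparison being repeated.

1. Take the parent and cntA stocks listed in the file. The agreement belongs to this pair of strains.

2. Prepare the usual medium, which is 38% tryptic soy broth and 62% buffer (20 mM Tris, pH 7.5, 100 mM NaCl, 3 mM CaCl2, 10 mM β-mercaptoethanol), with 1 µM each of added manganese and zinc. Keeping the recipe preserves the metal supply under which the proteins matched.

3. Add the variant to 480 µg/ml. The match covers this dose and should not be assumed at others.

4. Include protein-free wells for both strains. These separate the response to the protein from any difference in ordinary growth.

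5. Inoculate the strains equally on one plate, and read them at the time given in the file. Shared handling keeps the repeats comparable.

6. Divide each strain's optical density with protein by its optical density without protein. Then divide the mutant's value by the parent's. This gives the same ratio on which the two proteins agree, with values below one indicating that the mutant is more strongly inhibited.

7. Record the variant's name, the dose and the medium, and cite the paired wild-type measurement. A reader can then see both what was used and why it could stand in.

The check that justifies the substitution is already on file, so go ahead with the variant for all of these repeats.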